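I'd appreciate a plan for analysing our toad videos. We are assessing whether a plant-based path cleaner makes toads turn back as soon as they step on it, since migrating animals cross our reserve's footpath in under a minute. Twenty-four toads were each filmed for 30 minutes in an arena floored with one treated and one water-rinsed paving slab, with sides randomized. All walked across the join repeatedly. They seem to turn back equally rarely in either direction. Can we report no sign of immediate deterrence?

Yes, if the counts bear that out. Brief recordings cause trouble when the question is where toads spend their day, because resting preferences can take hours to develop. You are asking about the moment of contact during a quick crossing, and every animal met the treated surface. Your recordings suit that purpose, so analyse them as they are.

1. Define an encounter as a forefoot touching the opposite slab, and a retreat as withdrawal before the whole body crosses.
2. Score the videos, preferably without knowing which slab was treated.
3. For each toad, calculate retreats / encounters separately for entries onto treated and rinsed paving.
4. Compare the paired proportions with a Wilcoxon signed-rank test, keeping the animal as the replicate. Give the difference with a confidence interval.
5. Tabulate each toad's response to its first contact with the cleaner too, since this best resembles arrival at the footpath.

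If there is no difference, report that no immediate deterrence was detected on this paving at the concentration tested.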